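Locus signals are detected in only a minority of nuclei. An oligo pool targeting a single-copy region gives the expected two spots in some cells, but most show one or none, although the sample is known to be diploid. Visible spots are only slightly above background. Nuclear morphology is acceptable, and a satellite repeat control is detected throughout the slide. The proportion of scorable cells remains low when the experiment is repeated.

The locus signal is most likely sitting at the detection limit, so real copies are being missed. The satellite shows that hybridisation works, but it is abundant enough to survive conditions that defeat a single-copy probe. I'd consider these causes in order:

1. There is too little label on the target. Aim for at least 500 to 1,000 oligos, and check yield and dye incorporation. If you detect double-stranded PCR product with secondaries, try four (both flank sequences and their reverse complements) so both strands are fully labelled. For a short region, use SABER amplification.
2. Access or denaturation is incomplete. Titrate a brief pepsin treatment, and separately try denaturing 3 to 5 °C hotter, backing off if morphology suffers.
3. Stringency is too high. Hybridise overnight at 37 °C in 50% formamide, 2× SSC and 10% dextran sulfate, and lower your hottest wash by 5 °C.
4. Imaging is missing spots. Collect stacks through whole nuclei at 0.3 µm steps with a high-NA oil objective. In sections, score only intact nuclei.

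The quickest test is to cohybridise a proven single-copy probe in another colour. If it gives two spots in most nuclei, remake or enlarge your pool. If both fail, work on pretreatment and washes.

Aim for two spots in about 90% of control nuclei before scoring copy number. If optimisation stalls, a labelled BAC covering the locus is a good fallback.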